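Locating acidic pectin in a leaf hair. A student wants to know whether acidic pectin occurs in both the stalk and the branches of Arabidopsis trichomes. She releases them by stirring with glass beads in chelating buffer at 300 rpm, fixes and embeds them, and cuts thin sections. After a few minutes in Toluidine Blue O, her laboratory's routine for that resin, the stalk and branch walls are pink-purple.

Colour in such images arises when the dye reaches acidic wall polymers and binds to them, shifting from blue towards pink-purple. Access can limit this process in whole, unfixed trichomes released by gentle stirring. Most of those remain faint at 5 minutes and need about an hour, probably because undamaged cells admit dye slowly.

The student's trichomes, however, have been sectioned. The knife has exposed the wall directly to the stain, so the gentleness of their release no longer matters. The few minutes already established for her resin are appropriate, and she can read the slides as they are.

She should examine stalk and branch profiles from several trichomes by brightfield, keep illumination and white balance constant, and record the wall colour in each region. Pink-purple in both supports the conclusion that both contain acidic pectin, although it does not measure the amount. An absence of blue-green would not exclude a little lignin. If that question also matters, she should apply a permanganate-based lignin stain to further sections.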